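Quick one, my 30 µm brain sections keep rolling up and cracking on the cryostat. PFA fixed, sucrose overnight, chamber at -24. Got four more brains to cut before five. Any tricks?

Your block is most likely too cold for 30 µm sections. Try these in order:

1. Set the chamber, and the specimen head if separate, to about -18°C, and allow 15 to 20 minutes. Put the other four in now if they're frozen. For a quick test, hold a gloved thumb on the face for a few seconds, with the wheel locked and blade guarded. If the next section improves, it's temperature. If sections start bunching, drop to -20°C.
2. Move to a fresh stretch of blade, especially if splits recur in the same place. Clean the anti-roll plate and set it parallel to the edge, protruding very slightly.
3. Cut slowly and evenly. If the plate won't cooperate, leave a rim of OCT and guide that with a cold brush.
4. If the tissue still crumbles or looks holey, suspect incomplete cryoprotection. Any unfrozen brains that haven't sunk in 30% sucrose should stay there another day.

If you can stain free-floating, drop the curls straight into PBS, where intact ones usually unroll. That's your fastest route to finishing by five. Get the settings right on tissue outside your region of interest first.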